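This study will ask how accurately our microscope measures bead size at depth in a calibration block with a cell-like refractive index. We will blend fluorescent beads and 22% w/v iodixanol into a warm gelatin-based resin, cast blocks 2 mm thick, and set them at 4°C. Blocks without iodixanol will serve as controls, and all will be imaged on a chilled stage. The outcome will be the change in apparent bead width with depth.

Depth measurements require a matrix that holds its beads still, and whether iodixanol allows that depends on the matrix. Neutralized collagen I stays liquid through the usual half hour at 37°C with as little as 3% present. For that material, the default is to set it first and try soaking a spare gel, with covalent crosslinking available when iodixanol has to be there during setting. Our blocks are gelatin-based and set by cooling, which works with 22% iodixanol. Ordinary premixing is therefore appropriate.

**Preparation.** Each 3 mL of resin will contain 1.1 mL of 60% w/v iodixanol stock. Controls will have the same final gelatin, salt and bead concentrations. The estimate 1.335 + 0.0016 × percent iodixanol gives an index of about 1.370. Because the protein also contributes, we will read each warm batch on a refractometer and record its value. Blocks will be cast in glass-bottomed dishes and chilled until set.

**Acquisition.** Each block will sit under cold buffer with its own iodixanol concentration, so that none is lost by diffusion. We will collect stacks at several positions, keeping the objective, pinhole, voxel size and stage temperature fixed. The two formulations will alternate in the imaging order.

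**Measurement.** We will exclude beads that are saturated, touching another bead or cut by the edge of a stack. For the rest, we will fit lateral and axial intensity profiles and record the full width at half maximum, along with distance from the coverslip, corrected for focal shift.

**Comparison.** We will fit width against depth within each block and report the difference in mean slope between formulations, with a 95% confidence interval. Independently prepared blocks will be the replicates.

We will cast the blocks as proposed, with iodixanol already in the resin.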